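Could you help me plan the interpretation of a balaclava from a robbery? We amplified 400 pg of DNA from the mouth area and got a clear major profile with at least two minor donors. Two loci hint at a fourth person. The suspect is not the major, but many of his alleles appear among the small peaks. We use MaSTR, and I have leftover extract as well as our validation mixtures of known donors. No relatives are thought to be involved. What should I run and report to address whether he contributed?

Build your report around the Overall likelihood ratio (LR). Your question makes the Simple LR tempting, because it has been labelled "sub-source" and Overall "sub-sub-source", but the calculation you need is this one:

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l)

N is the number of unrelated unknown contributors, and LR(i,l) puts your suspect in position i at locus l. He may occupy any position, but must hold it throughout the profile.

The Simple LR does not track position, so it probably lets him match different minors at different loci. It can run several orders of magnitude higher for a minor. If your fourth person does not exist, expect a four-person Simple LR above 1 even if your suspect left no DNA. The Overall LR should then stay below or near 1.

1. Confirm both definitions in your version, and write "Overall LR" into the report template.
2. Run your validation mixtures at the true count, one fewer and one more, recording both LRs for donors and non-contributors. Evidence for the inflation is limited and does not cover relatives, so you need your own measure of it.
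3. Test many simulated non-contributors under each model. At most about 1/x should reach an LR of x. Investigate values that sit consistently above 1.
4. Run the balaclava as three and as four people, and disclose any change in conclusion. Too few can falsely exclude a real minor donor. Too many can move his Overall LR up to about a hundredfold either way, occasionally much further. A steady result for the major does not settle the count.
5. Repeat the runs, looking for agreement within about tenfold. Reamplify your spare extract too, because dropout can change a trace donor's LR by many orders of magnitude.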